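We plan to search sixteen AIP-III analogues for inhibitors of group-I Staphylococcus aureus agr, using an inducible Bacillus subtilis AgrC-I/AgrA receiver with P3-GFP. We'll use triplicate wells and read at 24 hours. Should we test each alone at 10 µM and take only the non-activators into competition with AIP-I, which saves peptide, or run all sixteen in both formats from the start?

The cheaper design discards compounds for good on the strength of how a receptor responds in a species other than its own. That is safe only if activation there rules out inhibition in the original organism. Most ligands do keep their direction of effect after such a move, but some reverse. Membrane composition has been suggested as the reason, without proof.

Your first filter would remove anything that brightens B. subtilis, and your compounds belong to a family known to reverse. AIP-III inhibits group-I S. aureus, but alone it drives this receiver to about 70% of the cognate response, and an inhibitory analogue can activate too. You might throw away your best leads.

Run all sixteen both ways. Check the window first, because basal AgrA activity can hold saturating AIP-I to about twice vehicle. With F as blank-corrected fluorescence per OD600, calculate activation as (F_sample − F_vehicle)/(F_cognate − F_vehicle), keeping negative values. Include AIP-II and AIP-III as references, and remember that a score of 0.45–0.7 is compatible with native inhibition. Keep every analogue that lowers the AIP-I signal, whatever it does alone, and rank those by dose–response curves. Then confirm your leads, along with any analogue that behaves like AIP-III, in an S. aureus reporter.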